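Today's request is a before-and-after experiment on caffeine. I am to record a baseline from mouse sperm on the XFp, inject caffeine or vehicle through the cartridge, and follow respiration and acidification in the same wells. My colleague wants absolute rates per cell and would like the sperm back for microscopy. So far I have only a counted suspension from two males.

Attaching them would hinder recovery, so I'll let them swim. The customary million won't suffice, because the 2 µl reading chamber samples just 1% of a 200 µl well. I'll use about 8 × 10⁶. Even that crowded, the suspension reoxygenates during mixing and gives steady basal rates. Caffeine might raise demand, so I'll check that oxygen still rebounds after injection, and lengthen mixing if it doesn't.

At the end I'll resuspend and count each well. My denominator is sperm per µl × 2 µl, since the full count would make rates about 100 times too small.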